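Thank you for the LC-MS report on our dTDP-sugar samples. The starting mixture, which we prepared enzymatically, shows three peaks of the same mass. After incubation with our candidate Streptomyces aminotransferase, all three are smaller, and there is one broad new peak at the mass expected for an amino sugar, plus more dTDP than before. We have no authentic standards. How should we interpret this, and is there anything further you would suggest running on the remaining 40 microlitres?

The result is consistent with aminotransferase activity, but it doesn't show which isomer is the substrate. The three peaks are probably keto sugar isomers, which can interconvert through leftover preparation enzymes or chemically, so consuming one could deplete all three. Alternatively, your enzyme may accept several, and the broad peak could hide multiple products.

The extra dTDP most likely reflects breakdown, since dTDP-keto sugars are labile. That could also explain some of the loss from all three peaks.

I would keep 20 µL at −80 °C and use the rest as follows:

- Use about 5 µL for accurate mass and MS/MS. Amination adds 1.032 Da to the ketone, whereas its carbon-13 isotope peak adds 1.003 Da. Fragments should place the change on the sugar, but won't establish stereochemistry.
- Use about 10 µL for a shallow gradient on HILIC or porous graphitic carbon to try to resolve the broad peak.

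The more decisive experiment needs fresh material. Ultrafilter the starting mixture. If you used an epimerase, traces can get through, so spike some filtrate with keto sugar made without it and watch for isomerisation over four hours. If activity remains, remove it another way and retest, checking that the sugars survive. Also offer that unepimerised sugar to your enzyme separately.

Sample the reactions at 0, 5, 15, 60 and 240 minutes with plenty of enzyme, alongside controls lacking enzyme or amino donor. Call an isomer a substrate only if its loss matches product formation and interconversion is excluded. The enzyme-free control shows background dTDP formation. Nitrogen-15 glutamate, if glutamate is your donor, would confirm amino transfer. Until you can scale up for NMR, report the product as a putative dTDP-amino sugar, formed from at least one isomer.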